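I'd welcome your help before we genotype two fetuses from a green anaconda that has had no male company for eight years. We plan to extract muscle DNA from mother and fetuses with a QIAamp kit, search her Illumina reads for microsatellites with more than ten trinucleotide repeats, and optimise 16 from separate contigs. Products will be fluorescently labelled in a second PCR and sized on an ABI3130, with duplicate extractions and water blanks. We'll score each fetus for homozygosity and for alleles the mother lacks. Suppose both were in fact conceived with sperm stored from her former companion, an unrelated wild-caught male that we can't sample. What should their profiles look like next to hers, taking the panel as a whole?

Microsatellite parentage testing grew up on outbred, diploid animals, so I start with what it assumes: Mendelian inheritance, variable loci and offspring tissue separable from the mother's. A sexually conceived anaconda is diploid, and cleanly dissected fetal muscle supplies its own DNA. Variability is the less certain part, since the markers come from one snake.

Could the father match her by chance throughout? Repeats this long tend to be polymorphic, and he was unrelated and wild-caught. If his transmitted allele matched one of hers roughly half the time, a fetus would lack a new allele at all 16 independent loci about once in 65,000 cases. Even at 80% matching, that happens only about 3% of the time. I see no reason to expect such poor diversity in this widespread species, and her own heterozygosity will give a check.

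I also wonder about null alleles, because primers designed from her sequence might miss a paternal copy. That could create false homozygosity at a locus or two, but hardly across 16 separate loci within one species.

So I expect both fetuses to look clearly fathered. Each should share an allele with her at every locus, barring an occasional null, and carry alleles she lacks at several loci, perhaps roughly half or more. Each should be heterozygous across much of the panel, with some homozygous loci where the parents share alleles. That is readily distinguished, without sampling the male, from the almost wholly homozygous, exclusively maternal profile expected from parthenogenesis.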